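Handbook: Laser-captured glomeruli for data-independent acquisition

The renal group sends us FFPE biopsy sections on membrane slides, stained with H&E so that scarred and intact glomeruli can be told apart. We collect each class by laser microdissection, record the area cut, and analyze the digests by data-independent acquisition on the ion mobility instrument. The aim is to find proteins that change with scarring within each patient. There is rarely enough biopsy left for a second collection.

Wash these proteins on SP3 beads before they meet DTT or iodoacetamide. The customary reduction and alkylation in the lysate can forfeit up to four fifths of the peptides from H&E tissue. Eosin is the suspected cause. The loss happens in the tube, so no acquisition mode prevents it.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8. Omit DTT and iodoacetamide, because the dye is still present.
2. Clear the lysate and add 200 µg of beads, the fixed amount for microdissected material. For bulk samples, use ten times the protein mass.
3. Add 2.5 volumes of acetonitrile and shake for 10 minutes. This captures more protein than acidic binding in 50% acetonitrile.
4. Discard the supernatant on the magnet. Wash twice with 70% ethanol and once with acetonitrile. **Washing at this point is what protects the yield.** Later washes cannot be trusted to rescue it.
5. Resuspend in 80 µL of 50 mM ammonium bicarbonate. Break disulfides with 10 mM DTT for 45 minutes at 50 °C.
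6. Cool, then cap cysteines with 20 mM iodoacetamide for 45 minutes at 22 °C in darkness.
7. Digest overnight at 37 °C with 1:50 trypsin to protein. Repeat the dose for four hours to finish cleavage.
8. Remove lingering SDS by adding formic acid to 1%, then acetonitrile to 95%. Acid goes first to improve recovery. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is limited to human brain, so first try both orders on spare stained and unstained kidney from several donors. Measure peptides fluorometrically, since equal injections conceal losses. For equal tissue amounts, stained yield divided by unstained yield should approach one with washing first. Also compare missed cleavages and check that profiles group by donor rather than stain.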